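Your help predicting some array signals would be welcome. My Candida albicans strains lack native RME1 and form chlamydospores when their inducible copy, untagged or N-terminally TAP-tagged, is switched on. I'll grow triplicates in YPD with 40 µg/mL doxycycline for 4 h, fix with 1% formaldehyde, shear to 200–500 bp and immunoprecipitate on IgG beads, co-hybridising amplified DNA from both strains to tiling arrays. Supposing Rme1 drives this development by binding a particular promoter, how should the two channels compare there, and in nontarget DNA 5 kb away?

I start with what the beads will capture. The protein A portion of the TAP tag binds IgG, so DNA crosslinked to tagged Rme1 should be recovered selectively. Untagged Rme1 can occupy the same promoter, but it has no handle for the beads, and that strain therefore supplies the background channel.

Could the N-terminal tag spoil Rme1's folding or DNA binding? It would have to largely abolish binding at this promoter to erase the peak. Yet the tagged strain forms chlamydospores on induction, with no native RME1 to cover for it. If development depends on binding this promoter, the tagged protein must be able to bind it. A modest change in affinity could alter the peak's height, but is unlikely to remove it.

I also wonder about nonspecific recovery, since open, heavily transcribed chromatin can stick to beads and amplification favours some fragments. Both strains receive doxycycline, express active Rme1 and undergo the same processing, so these biases should mostly cancel. Some tag-dependent background could remain, but I would expect it to be weak beside a real binding site. As for signal spreading, 5 kb is ten times the length of even the longer 500 bp fragments, so very little distant DNA should travel with the bound promoter.

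I therefore expect the tagged channel to be clearly stronger than the untagged channel at the promoter, plausibly by severalfold as a rough guess, although the design cannot fix the exact height. The enrichment should appear across neighbouring probes, peaking near the binding site and fading within several hundred base pairs on either side. In nontarget DNA 5 kb away, both channels should show similar background signal, giving a normalised ratio near 1, or a log2 ratio near zero.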